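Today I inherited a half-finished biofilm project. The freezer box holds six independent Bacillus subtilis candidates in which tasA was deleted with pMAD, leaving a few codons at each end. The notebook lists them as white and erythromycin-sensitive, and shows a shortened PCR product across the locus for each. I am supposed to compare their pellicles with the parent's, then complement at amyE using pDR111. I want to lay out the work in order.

Nothing in the notebook yet tells me that tasA is gone from the cell. The short product describes its usual address, while color and sensitivity describe the vector. A clone can acquire a copy elsewhere during construction, even from a single-copy parent. If that copy were expressed, I might see a nearly normal pellicle and underrate the gene. The stocks therefore stay provisional while I do the following.

1. I will streak all six to single colonies and prepare DNA from them and the parent.
2. I will confirm the native deletion using primers outside both homology arms.
3. I will check for plasmid loss with a PCR for the pMAD backbone.
4. I will run the test that matters most, a PCR with both primers wholly inside the deleted sequence. It can find that segment wherever it sits. The primers must avoid the arms, the retained codons and any sequence shared with paralogs.
5. I will require a band from the parent, none from a no-template tube, and a band for an unrelated locus from each candidate's DNA. Otherwise, an empty lane might just be a failed reaction.
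6. I will accept clones that pass the earlier checks and lack the internal product. A band could mean a displaced copy, a mixed culture or contamination, so I will restreak, retest fresh DNA and discard repeat positives. Only then will I grow pellicles.
7. After complementation, I will check the insert size, backbone absence and neighboring ldh locus by PCR, since pDR111 integration can delete about 250 base pairs there. I will also reconfirm the native deletion. The added tasA will give an internal band, so step 4 has to come first.

I have no reason to expect most clones to fail. Displaced copies are known from a brief observation, without a rate, mechanism or proof of expression. My PCR will exclude only the stretch it amplifies, and I could omit it if deep genome sequencing already showed no reads from the deleted region.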